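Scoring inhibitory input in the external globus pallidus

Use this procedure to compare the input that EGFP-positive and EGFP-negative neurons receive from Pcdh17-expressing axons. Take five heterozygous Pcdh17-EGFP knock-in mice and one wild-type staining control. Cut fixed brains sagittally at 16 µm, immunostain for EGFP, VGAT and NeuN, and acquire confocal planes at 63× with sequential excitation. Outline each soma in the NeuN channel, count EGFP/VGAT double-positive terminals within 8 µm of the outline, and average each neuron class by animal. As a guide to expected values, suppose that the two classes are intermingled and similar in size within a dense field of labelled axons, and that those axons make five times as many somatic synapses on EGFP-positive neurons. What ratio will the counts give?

The main thing to consider is how much tissue your 8 µm band takes in. A terminal synapsing on a soma lies within about 1 µm of its membrane. For a soma roughly 15 µm across, that contact zone covers about 50 µm² in a confocal plane, whereas your band covers about 580 µm². Over nine-tenths of the scored area is therefore neuropil, containing terminals on passing dendrites and neighbouring cells.

Because the classes are intermingled and similar in size, both will collect about the same background. As a rough illustration, 10 versus 2 true somatic terminals, plus 50 bystanders each, gives 60 versus 52, a ratio of 1.15. Even to obtain a ratio of four, the background would have to be only a third of the weaker class's somatic count, which is implausible in a dense labelled field. The wild-type control won't reveal this, because the bystanders are correctly stained.

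A smaller concern is that somatic EGFP can make adjacent unlabelled VGAT terminals look double-positive. That would favour EGFP-positive neurons, but it affects only the thin rim and is unlikely to offset the dilution.

Expect a ratio close to one, roughly 1.1 to 1.5 depending on terminal density, despite the true fivefold preference. Count only boutons directly apposed to the soma, within about 0.5 to 1 µm, and normalise to perimeter. Confirm contacts in z-stacks, ideally with gephyrin and a membrane marker, and require the EGFP signal to be distinct from the cell body's own.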